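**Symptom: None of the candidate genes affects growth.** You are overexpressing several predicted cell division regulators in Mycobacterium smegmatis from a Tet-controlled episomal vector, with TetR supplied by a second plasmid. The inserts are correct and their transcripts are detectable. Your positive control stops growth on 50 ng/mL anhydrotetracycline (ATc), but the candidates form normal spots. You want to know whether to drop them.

**Possible cause:** TetR can keep repressing partially in ATc, holding a protein below its inhibitory threshold. Your control may simply need less protein. Raising the dose or weakening repressor expression does not reliably solve this.

**Action:** Electroporate equal amounts of every construct into one batch of cells lacking TetR, alongside empty vector, the positive control, and no DNA. Confirm that the same preparations transform TetR cells normally without ATc. Plate dilutions selectively, then divide construct colonies per microgram by empty-vector colonies per microgram within each host. Repeat independently.

**Interpretation:** A ratio reproducibly below about 0.01 without TetR indicates killing or growth arrest, whatever the ATc plates showed. A tenfold drop alone is unconvincing. This cutoff has limited support, so adjust it to your replicate scatter.

Record "non-inhibitory at the expression achieved" only when transformation and growth without TetR are also normal. Sequence the promoter and insert from those colonies, and check important negatives by Western blot against a tagged known inhibitor. Transcript alone does not establish sufficient protein.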